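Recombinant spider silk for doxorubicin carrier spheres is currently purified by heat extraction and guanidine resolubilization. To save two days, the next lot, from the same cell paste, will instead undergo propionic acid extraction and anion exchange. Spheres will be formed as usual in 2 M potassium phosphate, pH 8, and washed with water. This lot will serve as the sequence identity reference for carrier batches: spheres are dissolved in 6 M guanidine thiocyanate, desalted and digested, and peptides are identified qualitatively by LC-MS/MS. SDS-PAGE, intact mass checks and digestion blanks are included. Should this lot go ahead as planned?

Changing the purification changes the history of the silk and what accompanies it. Acid extraction with anion exchange may leave a different conformation, salt content and burden of host molecules than heat and guanidine do. These could alter sphere size, surface charge and doxorubicin loading, which would matter in a performance standard. This lot, however, will be dissolved and digested to establish sequence, and the same cell paste supplies the same encoded chain by either route.

Covalent change is more relevant, because it would survive dissolution. Propionic acid might suggest propionylation, but the free acid is a poor acylating agent under ordinary extraction conditions, unlike its anhydride. Trace adducts, deamidation or limited acid cleavage would still leave ample unmodified peptide for qualitative identification. Extensive acylation would appear as steps of 56 Da in the intact mass, and substantial truncation would show there or on the gel.

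A different set of residual host proteins could contribute new peptides, perhaps prominently, since repetitive silk yields few distinct ones. Those peptides would not match the silk sequence, however, and the comparison rests on identified sequences rather than on matching whole chromatograms or peak intensities. SDS-PAGE covers gross contamination, while the digestion blanks reveal background introduced during preparation.

The remaining possibility is that the new spheres contain more beta sheet and dissolve less readily. Both routes end with the same phosphate precipitation, and 6 M guanidine thiocyanate is a strong solvent for assembled recombinant silk, erasing the structural differences that purification might have introduced. Slightly lower recovery would reduce signal without changing peptide identity. Water washes and desalting remove propionate, phosphate and denaturant before they can interfere with the protease or ionization.

The lot should go ahead as planned, with no additions. Confidence is high, because the properties most likely to change play no part in its use as a sequence reference, and the checks already included would detect chemical damage large enough to compromise that role.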